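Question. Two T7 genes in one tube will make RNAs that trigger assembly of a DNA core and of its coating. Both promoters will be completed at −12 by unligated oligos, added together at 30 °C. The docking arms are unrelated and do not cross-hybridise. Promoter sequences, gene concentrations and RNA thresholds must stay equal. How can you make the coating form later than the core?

Model answer. Activation of the wrong gene is not a concern, since each oligo recognises only its own arm.

The remaining freedom lies in which strand of each recognition site is left broken. Sites of identical sequence can support different rates when their breaks are on opposite strands, possibly because the enzyme binds one more weakly. Building both genes alike would waste this freedom, and core and coating would tend to assemble together. Reducing polymerase would just delay both.

For T7 under these conditions, a template nick gives nearly intact speed, and a non-template nick roughly doubles the response time. Therefore give the core gene a continuous non-template strand, with its activator completing the template. Give the coating gene a continuous template, with its activator completing the non-template strand. Add each activator at least equimolar to its gene, and measure both onset delays and half-response times to confirm that the gap is long enough.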